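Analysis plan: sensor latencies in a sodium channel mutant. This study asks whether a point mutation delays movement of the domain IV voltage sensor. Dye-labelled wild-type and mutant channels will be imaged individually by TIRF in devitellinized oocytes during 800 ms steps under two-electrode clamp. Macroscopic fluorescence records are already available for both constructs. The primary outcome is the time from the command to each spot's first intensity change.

A channel facing a coverslip feels a voltage step only after its membrane has charged through the fluid beneath it. On bare glass that space nearly closes, inflating latencies despite a fast electrode reading. Only cells resting on a hydrated, conductive cushion will therefore enter the analysis.

We will use high-molecular-weight polyethylenimine (PEI), which, despite its cationic character, maintains a saline path while keeping the membrane in the evanescent field. Albumin blocking will not qualify, because it discourages attachment without creating appreciable space.

1. Trained staff in protective equipment will clean the glass in a fume hood, using three parts 30% hydrogen peroxide added slowly to seven parts concentrated sulfuric acid. The mixture will remain unsealed and away from organics.
2. Coverslips will be washed abundantly, held in water, and nitrogen-dried immediately before receiving a cured silicone well.
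3. Each well will be incubated for 30 minutes with 8.6 mg/mL PEI (molecular weight about 750,000) in 96 mM NaCl, 2 mM KCl, 1 mM MgCl₂, 1.8 mM CaCl₂ and 20 mM HEPES, pH 7.4. It will then be flushed repeatedly with saline and left filled.
4. Oocytes will be shrunk in hypertonic medium, devitellinized and laid on the coating.
5. Local charging will be measured from the undersides of di-8-ANEPPS-stained oocytes on treated and untreated glass. Acceptance requires charging several times faster than the quickest transition analysed. Failure will prompt a revised coating or a smaller contact area.
6. Individual molecules must be resolvable, and their averaged traces must reproduce each construct's macroscopic record.
7. Latency distributions will then be compared between constructs, with the oocyte as the unit of replication.

Support for PEI is limited. Its thickness, its merit relative to other coatings and its ability to clamp within a millisecond are unestablished. Any difference in rapid kinetics will be reported as provisional until confirmed by cut-open voltage-clamp fluorimetry.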